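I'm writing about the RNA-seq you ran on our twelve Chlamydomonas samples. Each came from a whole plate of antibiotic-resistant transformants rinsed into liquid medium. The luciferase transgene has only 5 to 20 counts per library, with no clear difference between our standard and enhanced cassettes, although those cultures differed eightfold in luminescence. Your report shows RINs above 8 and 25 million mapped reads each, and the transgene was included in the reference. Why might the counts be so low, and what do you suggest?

The likeliest explanation is that most cells in each pool barely express the transgene, since resistant Chlamydomonas transformants often carry silenced or truncated cassettes. Luminescence can detect a small expressing minority whose mRNA is diluted to near background. Your RINs and depth are good, but 5 to 20 counts give only a rough comparison.

We should first rule out undercounting by inspecting transgene coverage, annotation and strand settings. Reads from UTRs shared with native genes may have been discarded as multimappers.

Even RT-qPCR may miss a difference in these pools, so matching levels would not establish an effect on translation or protein stability. This may not hold for your strain and cassettes, so check the fraction expressing by measuring luminescence in about 160 random clones per cassette.

If few express, retest the brightest five per cassette and extract their RNA. If most do, the remaining RNA should serve. Rather than sequencing deeper, use RT-qPCR with DNase treatment, parental and no-RT controls, and primers in shared coding sequence. Report selected clones as top expressers, alongside the fraction expressing and pool luminescence.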